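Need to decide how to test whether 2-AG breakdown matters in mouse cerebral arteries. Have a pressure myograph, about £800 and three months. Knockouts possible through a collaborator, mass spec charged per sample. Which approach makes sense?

I'd use pharmacology on the pressure myograph, asking whether blocking monoacylglycerol lipase (MAGL) changes myogenic tone or the response to added 2-AG. That fits £800, provided animal costs are covered.

I'd pressurize middle or posterior cerebral arteries to 60 mmHg, let tone develop, and compare paired segments after 45 minutes with vehicle or JZL184, starting at 0.3 µM and going no higher than 1 µM. Above about 0.3 µM it can relax rat mesenteric arteries by itself. Yours may differ, so check tone with inhibitor alone, and try less before attributing any dilation to 2-AG. Pressure steps from 20 to 100 mmHg test the role of endogenous 2-AG, and a curve from 10 nM to 10 µM tests added 2-AG. Each run ends in calcium-free solution for passive diameter. Two weeks of pilots and six to eight mice per comparison is realistic. The 2-AG needs aliquoting at −80°C and diluting just before use, because it isomerizes quickly in buffer.

A larger response after inhibition would suggest that breakdown ends the signal, while a smaller one would implicate arachidonic acid products, which indomethacin at 10 µM would help test. I'd confirm either with a second inhibitor, such as MJN110. If nothing changes, ABHD6 and FAAH are the next candidates.

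Knockouts are worthwhile confirmation only if adults and littermates are available now, and lifelong MAGL loss desensitizes CB1 receptors. Mass spec comes last, since these tiny arteries will probably need pooling, but leftover vessels are worth snap-freezing from the start.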